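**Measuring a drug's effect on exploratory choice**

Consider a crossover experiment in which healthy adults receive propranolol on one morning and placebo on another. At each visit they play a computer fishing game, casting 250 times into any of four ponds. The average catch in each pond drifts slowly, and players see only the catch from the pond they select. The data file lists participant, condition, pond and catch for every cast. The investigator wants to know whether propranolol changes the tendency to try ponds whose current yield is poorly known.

Answering this requires a good model of repetition. Players tend to go back to ponds they have used over the last several casts, regardless of the catch, and these are also the ponds they know best. The customary bonus for the immediately preceding choice absorbs only part of this perseveration. The remainder lowers the exploration estimate. A drug that reduces both perseveration and exploration may therefore seem to leave exploration alone.

Begin by representing the whole choice history. Each pond carries a trace H, which is zero when a session opens. After a cast, multiply every trace by 1 − α and add α to that of the selected pond. The rate α is estimated between 0 and 1, with small values giving long memory and 1 reproducing the customary bonus.

Next, track each pond's expected catch μ with a Kalman filter. Define its exploration bonus U as the number of different ponds fished since it was last used, giving unvisited ponds the maximum of three. A two-pond game would need another measure, because this count would only identify the previous choice.

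Combine the quantities as they stand before each cast:

P(i) ∝ exp[β(μ_i + φU_i + ρH_i)].

Fit the model hierarchically, allowing propranolol to shift the inverse temperature β, exploration weight φ, trace weight ρ and update rate α, the last on a probit or logit scale. Both trace parameters need shifts, since habits can become weaker or shorter-lived. The group shift in φ is the result of interest.

Three checks complete the analysis. First, regress choices on several lags of choices and catches, where choice effects beyond the first lag support the trace. Second, confirm by simulation that parameters are recoverable and that changing only ρ or α produces no false shift in φ. Third, cross-validate both repetition terms with both the count and Kalman uncertainty, separately by condition. The count is a provisional default that may only match its rival. If α is close to 1 in both conditions, expect the repetition terms to tie, and keep the simpler one.

Better fit from the trace is well supported, but its influence on a given drug estimate is uncertain in size and direction. Present the effect from all four models, bearing in mind that the two bonuses give φ different units.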